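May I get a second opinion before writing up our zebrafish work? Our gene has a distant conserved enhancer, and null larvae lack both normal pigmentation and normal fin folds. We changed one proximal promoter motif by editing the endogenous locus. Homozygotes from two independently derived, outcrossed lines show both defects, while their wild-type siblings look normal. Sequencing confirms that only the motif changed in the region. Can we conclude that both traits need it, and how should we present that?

Yes, you can. A motif can look falsely essential when a rescue transgene carries a tightly trimmed, barely sufficient enhancer. You edited the native locus, where the enhancer retains all its flanks and spacing, so testing longer fragments would add nothing.

Proceed with the ordinary sibling comparison. Score pigmentation and fin folds separately, blind to genotype, and report the affected fraction with a confidence interval for each genotype and line. Conclude that the motif is required for normal development of both traits at the stage you examined.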